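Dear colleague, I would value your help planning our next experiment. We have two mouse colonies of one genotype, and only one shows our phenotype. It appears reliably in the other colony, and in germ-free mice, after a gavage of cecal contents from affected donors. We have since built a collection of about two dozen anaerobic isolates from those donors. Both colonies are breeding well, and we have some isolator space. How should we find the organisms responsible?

Save the isolators for later and expand the affected colony, because the choice of recipient matters most. Your gavages delivered a complete community. An individual organism may depend on species that neither your unaffected nor your germ-free mice carry, and would then look inert.

Begin by finding an antibiotic that erases the phenotype in affected mice. Try two weeks of vancomycin at 0.25 g/L in the water. Sequence to confirm that candidates decline while other residents remain, and make sure the phenotype stays away for a full assay after treatment ends.

Next, take treated mice off the drug and give each group a single isolate on eight consecutive days. Run saline-dosed untreated and antibiotic-only groups from that same colony. Divide each isolate's change from the antibiotic-only value by the gap between those controls to get the fraction restored. Include an unrelated commensal for specificity. Experience with this design is narrow, so also verify that your pooled collection restores the phenotype.

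Finally, move hits into your other recipients to ask whether they act alone. A negative there does not cancel them. Should no antibiotic suppress the phenotype durably, switch to pools and leave-one-out mixtures in unaffected mice.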